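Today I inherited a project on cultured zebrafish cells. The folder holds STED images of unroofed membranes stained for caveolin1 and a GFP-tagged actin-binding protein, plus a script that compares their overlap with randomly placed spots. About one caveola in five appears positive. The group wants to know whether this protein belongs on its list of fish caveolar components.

I need to ask what else could put signal there. An actin-binding protein might sit around clathrin coats, which often lie against caveolae in mammalian cells. That could give one in five as easily as real binding to a subset. The script scatters the spots and erases those pairings, so it cannot decide, and neither could an evenly distributed membrane label.

I don't know how common the pairing is in fish cells, so I need to see it. I will find a clathrin antibody that works in zebrafish and stain new sheets for all three proteins together, with cavin1 and dynamin2 references in parallel.

An average could hide a subset, so I will judge each caveola for signal above background within about 75 nm of its center, and inspect the coat rims too. Then I will separate caveolae at 100–150 nm from the nearest clathrin edge. That distance is only a reasoned choice, so I will test others.

I will list the protein if it tracks isolated caveolae above both chance and dynamin2. If it appears only beside coats, I will mark it unproven.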